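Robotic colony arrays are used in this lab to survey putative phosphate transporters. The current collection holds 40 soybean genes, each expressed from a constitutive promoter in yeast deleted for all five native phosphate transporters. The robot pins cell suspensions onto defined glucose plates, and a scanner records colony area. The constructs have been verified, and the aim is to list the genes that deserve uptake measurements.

1. Grow source cultures in selective medium with 1 mM glycerol-3-phosphate (G3P). This organic phosphorus source sustains the mutant whether or not its insert works.
2. Wash the cells and withhold phosphorus for four hours to reduce carryover and reserves.
3. Pour 0, 0.1, 1 and 10 mM phosphate plates, each with and without 1 mM G3P, added filter-sterilized after cooling. This pairing matters most. On phosphate alone, a weak transporter must meet the whole demand and may leave no colony to scan. Basal growth on G3P can expose its contribution.
4. Pin empty vector, a known transporter and wild type on every plate, because G3P raises the background.
5. Incubate at 28°C. Scan G3P plates near day three and the others through day six, since unsupported growth can be slow.
6. Shortlist genes that outgrow their plate's empty vector in either series. Require phosphate dependence, because an equal gain on G3P alone does not establish transport.
7. Retest hits in liquid, where rankings may differ. The supplement has been tried on few proteins, and its dose is not optimized.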